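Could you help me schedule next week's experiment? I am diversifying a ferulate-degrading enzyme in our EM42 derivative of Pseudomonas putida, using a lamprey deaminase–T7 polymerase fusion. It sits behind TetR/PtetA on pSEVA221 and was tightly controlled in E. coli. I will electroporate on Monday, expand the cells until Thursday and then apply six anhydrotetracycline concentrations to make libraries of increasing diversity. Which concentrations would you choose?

Postpone the six doses and test GFP in that exact cassette and backbone. Expect roughly onefold induction: despite low copy number, it may be fully on in your strain, mutating from Monday.

Run cytometry on both hosts with zero and 0.5 µM inducer at zero, one and two hours. Subtract empty-vector medians, then divide induced by uninduced. If the peaks separate, titrate. If they are equally bright, change the regulator or accept continuous mutagenesis.

Evidence here is slim, and other labs' similarly named cassettes do switch, so this check decides.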